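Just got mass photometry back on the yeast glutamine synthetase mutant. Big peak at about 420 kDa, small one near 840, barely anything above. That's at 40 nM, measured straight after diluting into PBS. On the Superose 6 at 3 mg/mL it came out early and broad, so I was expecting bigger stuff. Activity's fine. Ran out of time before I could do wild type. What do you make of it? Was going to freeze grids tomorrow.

My best bet is that the mutant forms normal decamers that stack reversibly. With subunits of about 42 kDa, 420 kDa fits one decamer and 840 kDa fits two. Your column load was about 70 µM in subunits, so weak stacks could give that early, broad peak and then fall apart at 40 nM. Loose aggregation is the other candidate, and normal activity neither excludes it nor shows that stacks form.

I'd still freeze tomorrow, after a few checks:

- Run wild type and mutant at matched concentrations in your column buffer, since PBS itself may affect assembly. Until then, you can't attribute anything to the mutation.
- Look by negative stain, diluting to about 0.02 to 0.05 mg/mL just before application. Ordered stacks and irregular clumps are easy to distinguish.
- If you see only single decamers, crosslink the concentrated sample with 0.05% glutaraldehyde for five minutes in amine-free buffer, quench with Tris and repeat mass photometry. A ladder in 420 kDa steps supports dissociation on dilution, though crosslinking can create some artificially.
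- Check whether the mutation sits at the stacking interface. If so, especially if it also lowers the melting temperature, weakened contacts may leave mostly free decamers in ice. Plan to blob-pick those first, adding filament tracing only if you see stacks.

Spin the sample and freeze at about 0.5, 1.5 and 3 mg/mL in column buffer, including wild type if possible. Stacks that lengthen with concentration would largely settle it. If you get clumps, rerun the column and freeze the decamer fractions without reconcentrating.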